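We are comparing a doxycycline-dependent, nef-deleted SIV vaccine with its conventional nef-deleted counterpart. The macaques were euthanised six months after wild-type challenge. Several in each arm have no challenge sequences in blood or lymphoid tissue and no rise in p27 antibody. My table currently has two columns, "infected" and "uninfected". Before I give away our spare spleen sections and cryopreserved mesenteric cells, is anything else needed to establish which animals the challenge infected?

Keep those samples, since your "uninfected" column may conceal infections that were contained before necropsy. Protein and immune memory can remain when nucleic acid is undetectable.

Stain the sections for wild-type Nef. Whatever they show, test mesenteric T cells against Nef peptides that neither vaccine can encode, because memory can outlast antigen. Add a column headed "probable controlled or cleared infection" for aviraemic animals reproducibly positive in either test, and rename the wholly negative column "no evidence of infection". Error rates are unknown, so run vaccine-only samples alongside to gauge background.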